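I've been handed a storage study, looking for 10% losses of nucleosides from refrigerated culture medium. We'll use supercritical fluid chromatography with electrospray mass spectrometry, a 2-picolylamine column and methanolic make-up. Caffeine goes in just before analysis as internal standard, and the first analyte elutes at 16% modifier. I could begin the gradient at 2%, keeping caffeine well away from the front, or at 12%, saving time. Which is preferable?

From 2%, the signal I'm correcting with would be acquired in one regime and the signals I care about in another. A correction assumes that measurement treats both alike, and any mismatch comes out looking like a finding. Exon arrays show this when genes and their segments are summarised by different algorithms: exaggerated gene changes get subtracted, and false splicing appears.

Here the unequal treatment would come from the eluent. Caffeine would arrive in mostly CO2, where areas on this type of column can vary by around 15%, probably through pulsing of the spray. This can happen with make-up running and retention looking perfect. The error isn't systematic, as it is on the arrays. A high caffeine reading would mimic degradation, and a low one would conceal it.

So I choose 12%, placing the start a few points beneath the first analyte, once I've confirmed that the 16% allows for gradient delay. How much this helps isn't established. I'll inject spiked medium extract about six times from each start and compare the spread of raw areas and ratios. I also need the first analytes resolved and caffeine clear of the front. If caffeine isn't, I'll find a standard that elutes among the nucleosides instead of lowering the start to keep it.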